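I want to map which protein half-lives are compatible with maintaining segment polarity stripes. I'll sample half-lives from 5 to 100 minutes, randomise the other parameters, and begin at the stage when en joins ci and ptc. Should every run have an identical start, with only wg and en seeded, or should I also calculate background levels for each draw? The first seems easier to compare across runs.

Best answer: Identical starting numbers can impose very different handicaps when they omit something that is already there. Each missing component has to climb to its working level, at a pace set by its own kinetics. Where several stable outcomes exist, the order of arrival can determine which one you get.

Half-lives help to set that pace, which makes this awkward for your question. If CN approaches its level slowly, seeded WG can activate en in extra cells before repression takes hold. Overall success can fall around sixfold, and I would suspect the losses of being uneven across your map. You could declare a range of half-lives incompatible with stripes when it only copes badly with your start.

Take the second route, and begin the previously expressed species at each draw's own steady state. Isolate the equations for ci, CI, CN, ptc and PTC, put EN and HH at zero, and find the root from several initial guesses. Use the result in the three non-en cells of each repeat, leaving those species at zero in the en cell. Seed wg and en as planned, and leave hh at zero. To see which half-lives were being penalised, run the same draws both ways and show both maps with their success fractions.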